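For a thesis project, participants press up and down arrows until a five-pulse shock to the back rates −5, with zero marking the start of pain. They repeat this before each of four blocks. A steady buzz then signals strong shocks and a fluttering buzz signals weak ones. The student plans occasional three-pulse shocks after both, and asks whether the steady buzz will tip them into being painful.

Those arrow keys mean that the rating of −5 was obtained under the participant's control. At test, the rating becomes −5, minus the summation lost with two pulses, plus an increase when shocks are imposed. That increase can exceed both reductions, making pain the usual report after either buzz. All four calibrations miss it, and ratings can grow while rising currents mimic habituation. Its cause and size remain uncertain, so rehearse the full task. If well over half the test shocks hurt, try two pulses and rehearse again. Then compare the buzzes within each person.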